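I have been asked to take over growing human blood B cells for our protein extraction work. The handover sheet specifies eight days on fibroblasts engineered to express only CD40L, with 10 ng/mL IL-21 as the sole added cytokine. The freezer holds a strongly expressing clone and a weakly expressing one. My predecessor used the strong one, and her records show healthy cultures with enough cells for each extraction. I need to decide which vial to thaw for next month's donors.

Is there any reason to avoid the strong clone? There would be if these cultures received IL-4, from either the medium or the feeders. Added to IL-21, it can cost live cells, particularly when CD40L expression is high. But my sheet lists IL-21 alone, and these fibroblasts were not built to secrete IL-4. Under those conditions I have no reason to expect weaker expression to improve survival.

I will thaw the strong clone, follow the existing recipe, and take the routine live count and viability reading before extraction on day eight.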